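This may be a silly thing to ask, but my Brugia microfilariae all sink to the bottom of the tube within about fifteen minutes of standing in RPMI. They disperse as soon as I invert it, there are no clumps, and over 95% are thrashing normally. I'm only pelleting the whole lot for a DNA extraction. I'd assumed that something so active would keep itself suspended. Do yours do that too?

That's completely normal for healthy Brugia microfilariae. They're denser than RPMI, and their thrashing produces very little net movement in thin liquid, so they sink however lively they are. With over 95% motile and no clumps, yours sound fine.

Go ahead and pellet them. About 1,000 g for 10 minutes in a conical tube will collect the stragglers too. Wash once in PBS, pipetting off the supernatant because the pellet can be loose, then lyse or freeze. If you want a count first, invert the tube and sample immediately so that settling doesn't skew it.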